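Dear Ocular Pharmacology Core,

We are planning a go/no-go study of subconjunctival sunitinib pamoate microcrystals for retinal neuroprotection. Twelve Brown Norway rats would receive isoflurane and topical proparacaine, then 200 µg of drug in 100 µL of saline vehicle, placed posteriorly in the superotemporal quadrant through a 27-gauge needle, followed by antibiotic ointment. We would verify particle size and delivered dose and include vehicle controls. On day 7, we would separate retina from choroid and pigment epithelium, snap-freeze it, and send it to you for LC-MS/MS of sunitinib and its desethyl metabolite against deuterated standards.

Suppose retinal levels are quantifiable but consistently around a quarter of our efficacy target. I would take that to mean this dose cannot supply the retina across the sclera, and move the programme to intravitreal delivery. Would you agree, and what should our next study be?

Reading a single retinal concentration as a measure of transscleral supply assumes that the depot stays in place and that the intervening tissues have approached a steady state. The analytical side is reassuring. Deuterated standards address matrix effects, the active metabolite is included, and contamination from drug-rich pigment epithelium would raise the retinal value, so it cannot explain a shortfall.

Pigmentation is harder to dismiss. Sunitinib is a lipophilic base that binds melanin strongly, and Brown Norway choroid and pigment epithelium lie directly in its path. With slowly dissolving crystals, those tissues could still be accumulating drug on day 7, and retinal exposure might rise later. Alternatively, choroidal blood flow could keep it permanently low. One time point cannot distinguish these outcomes. Switching to albino rats would risk flattering the route, since human eyes also contain this melanin.

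Retention is the more immediate concern. A 100 µL injection is routine in rabbit or human eyes, but the rat globe is only roughly 6 mm across, making that volume comparable to the whole eye. A tense bleb could leak through the 27-gauge track or spread into the orbit, carrying crystals away from the sclera. Posterior placement helps, but verifying the dose delivered does not establish how much remains against the eye after blinking resumes. Because every animal would be similarly overfilled, consistently low results would not exclude this explanation, and a fourfold gap is small enough for it to affect the decision.

I would not yet move to intravitreal delivery. The next study should remain subconjunctival in Brown Norway rats, with two changes. First, give the same 200 µg in roughly 10 µL of an injectable suspension. Second, add later harvests, at about days 14 and 28. If retinal levels plateau or fall while still well below target, switching is justified. I am fairly confident that the present design risks a false rejection, though much less sure that the corrected one will reach the target.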